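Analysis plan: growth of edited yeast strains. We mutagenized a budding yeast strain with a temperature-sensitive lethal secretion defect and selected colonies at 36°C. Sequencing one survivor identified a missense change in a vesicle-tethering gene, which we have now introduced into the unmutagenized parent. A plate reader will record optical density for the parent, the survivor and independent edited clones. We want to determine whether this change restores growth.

Survivors are selected as whole genomes, so ours may owe its growth at 36°C to several variants together. A real suppressor, separated from the others, could give a flat curve there.

We will therefore first grow the parent in 0.5°C steps below 36°C to find where growth begins, measuring temperature in the wells. We will then compare all strains' growth rates within each step, from that threshold to 36°C, and report every comparison. Edited clones that outgrow the parent only at cooler settings will count as partially suppressed.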